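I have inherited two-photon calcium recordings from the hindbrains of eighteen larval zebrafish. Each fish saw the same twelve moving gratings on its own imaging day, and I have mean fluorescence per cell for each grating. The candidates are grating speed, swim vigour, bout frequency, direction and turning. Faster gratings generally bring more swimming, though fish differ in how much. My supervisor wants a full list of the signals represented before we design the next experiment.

My first thought is to cluster the cells and keep whichever candidate set matches best. But speed, vigour and bout frequency rise together, so their clusters will be neighbours. Differences between fish will widen them. Whether I measure fluorescence or spikes, merged clusters can make a short list outscore the true one.

Since we need a full list, I will set its length by regression, adding variables while each explains at least another 5% of responses.

Then I will pool fish with similar behaviour, centre and unit-scale responses and candidates, and inspect the candidates' dot products for likely mergers. After mirroring responses, I will run spherical k-means across cluster counts and check the clustering against category-free simulations. For each subset, I will assign cells to their nearest signed variable and score agreement with the clusters by adjusted mutual information, weighting pools by size.

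I will show the winners at all sizes, marking the peak as conservative. I do not know the shortfall for imaging, so I will simulate known signals with our correlations, noise and variation between fish, and see how many come back.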